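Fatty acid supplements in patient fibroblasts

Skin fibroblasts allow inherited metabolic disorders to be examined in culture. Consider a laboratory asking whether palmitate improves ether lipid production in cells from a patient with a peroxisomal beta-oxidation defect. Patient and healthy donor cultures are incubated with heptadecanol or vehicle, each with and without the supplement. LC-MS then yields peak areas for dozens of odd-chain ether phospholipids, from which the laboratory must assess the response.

Incorporation of label into a phospholipid reflects the behavior of its head-group class as well as the activity of the pathway. In HeLa cells, palmitate substantially reduces normal ether phosphatidylcholine (PC) labeling. When peroxisomal beta-oxidation is missing, it nearly normalizes ether phosphatidylethanolamine (PE) without improving PC. Displacement by palmitoyl diacyl PC is a possible, unproven explanation. Pooling the classes thus dilutes recovery and depresses the healthy benchmark.

Each class therefore needs its own marker. PE(O-39:7) serves to assess rescue, and PC(O-37:4) is reported alongside it. Their respective standards are PE(14:0/14:0) and PC(14:0/14:0). Abundance, in arbitrary units, equals the marker-to-standard area ratio multiplied by standard amount and divided by milligrams of protein. Synthesis equals abundance with heptadecanol minus abundance without it. Rescue appears as increased PE synthesis in the patient's cells, interpreted against both supplemented and unsupplemented donor cultures.

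Fibroblasts may behave differently from HeLa cells. The analyst should verify that both markers are plentiful and accumulate during labeling, examine each class's response, and confirm that other labeled ether PE species track the marker.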